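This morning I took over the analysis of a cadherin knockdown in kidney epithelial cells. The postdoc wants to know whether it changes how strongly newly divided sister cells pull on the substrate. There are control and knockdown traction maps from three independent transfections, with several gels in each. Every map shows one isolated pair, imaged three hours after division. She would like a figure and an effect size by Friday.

The usual approach is to compare the two groups in one matched state, and its flaw is that the answer may not carry over to other states. In sheets, controls can shed much of their traction as coverage goes from about 80% to complete, while cells with altered adhesion may stay where they were. A treatment can then look weakening before closure and strengthening after it.

Could that be happening here? These maps all show isolated sisters at the same time after division, and such pairs are exactly what she is asking about. No monolayer is closing, so confluence cannot be shifting the control baseline. I can use the ordinary comparison without requesting more cultures.

I will apply one set of reconstruction parameters, extract root mean square traction beneath each pair, and average first within gels and then within transfections. Each transfection gives one log ratio of knockdown to control. The figure will show the absolute values, and the effect size will be the mean log ratio, converted to a fold change with its confidence interval. The caption will specify newly divided cell pairs.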